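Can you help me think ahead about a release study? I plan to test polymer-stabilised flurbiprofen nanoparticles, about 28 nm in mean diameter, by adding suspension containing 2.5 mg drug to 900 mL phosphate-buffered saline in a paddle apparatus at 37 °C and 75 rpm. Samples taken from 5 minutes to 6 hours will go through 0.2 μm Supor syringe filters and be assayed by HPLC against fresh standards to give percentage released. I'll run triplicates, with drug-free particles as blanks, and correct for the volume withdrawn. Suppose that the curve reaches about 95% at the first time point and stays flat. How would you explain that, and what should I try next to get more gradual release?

Let's draw the filter pore and the particle side by side. The pore is nominally 200 nm and the particle is 28 nm, about seven times smaller. Stabilised particles will largely pass through along with dissolved drug. Once they reach the HPLC, the organic mobile phase will extract their flurbiprofen, and we will count it as released. We would therefore get roughly 95% at five minutes even if the particles had released almost nothing. Drug-free blanks and volume corrections cannot reveal this.

Now let's ask whether release could also be fast in reality. We have 2.5 mg in 900 mL, or about 2.8 μg/mL. Flurbiprofen is an acid with a pKa near 4.2, so it is ionised in this buffer and far below its solubility. With such short diffusion distances, it could well leave within minutes unless the polymer holds it strongly. A real burst is quite plausible, but it gives the same curve as complete retention.

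So we should read the plateau as recovery of total drug, with the release rate still unknown, and fix the separation before changing the formulation. We can use centrifugal ultrafiltration, perhaps with a 10 kDa membrane, after checking that free flurbiprofen passes with good recovery and that particles are retained. We should measure free drug in the starting suspension, then sample as early as possible after dilution, assaying both filtrate and retained drug and counting the spin time. Dialysis is an alternative, but it needs a free-drug control because the membrane itself can create a gradual curve. If the validated method still shows a burst, we can then try larger particles, a more hydrophobic or glassy matrix, or a cationic polymer that binds the drug.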